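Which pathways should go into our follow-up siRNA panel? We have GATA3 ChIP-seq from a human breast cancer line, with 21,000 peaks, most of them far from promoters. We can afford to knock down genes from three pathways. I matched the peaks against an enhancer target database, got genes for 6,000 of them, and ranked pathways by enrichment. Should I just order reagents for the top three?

Rerank before ordering, because your shortlist ignores 15,000 peaks. Target databases are very incomplete, so dropping unmatched peaks can bury the pathways you want. Assign peaks within 5 kb of a start site to the nearest gene. For distal peaks, use database links where available, keeping the original enhancer boundaries, as padding to 1 kb tends to hurt. Then send every leftover peak to its nearest start site. That complete coverage is what lets links improve on proximity alone. Choose your panel after retesting with Poly-Enrich, which corrects for assigned sequence length.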